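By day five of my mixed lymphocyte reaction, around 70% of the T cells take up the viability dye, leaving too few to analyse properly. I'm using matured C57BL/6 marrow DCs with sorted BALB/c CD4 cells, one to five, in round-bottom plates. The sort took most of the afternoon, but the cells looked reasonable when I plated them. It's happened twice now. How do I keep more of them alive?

My first suspect is the long sort, since stressed cells can look fine at plating and die overnight. Switch to magnetic negative selection. If you need a sorted subset, pre-enrich, use a 100 µm nozzle at about 20 psi, and collect into cold medium with 20 to 50% serum.

Next time, compare sorted and bead-purified cells, each alone, with DCs, and with anti-CD3/CD28. Check viability on days one, three and four.

- If only sorted cells die by day one, the sort is responsible.
- If both preparations die even with anti-CD3/CD28, suspect the medium. Use RPMI with 10% serum and fresh 50 µM 2-mercaptoethanol, which mouse T cells need, and try another serum lot.
- If death is worst with DCs, suspect nitric oxide or crowding. Wash off the maturation stimulus thoroughly and try 1:10 to 1:40, with 100,000 T cells in 200 µl. Replace half the medium if it yellows.
- If only undivided cells die late, that is largely normal, because only a minority are alloreactive. CellTrace and counting beads will show whether the responders are expanding.

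Harvesting on day four and pooling replicate wells should give you more to analyse. If you still need more, IL-7 at 1 to 5 ng/ml supports resting cells, but add it to the controls too, as it can raise background.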